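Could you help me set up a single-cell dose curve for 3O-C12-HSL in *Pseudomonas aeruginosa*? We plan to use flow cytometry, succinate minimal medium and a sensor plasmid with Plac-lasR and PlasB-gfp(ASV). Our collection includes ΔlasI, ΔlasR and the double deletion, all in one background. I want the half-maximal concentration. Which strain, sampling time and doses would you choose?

Your choice of strain turns on whether a gene on a plasmid map can be counted as a working protein. Control elements characterised in one organism can perform quite differently in another, and removing the native gene stakes the whole experiment on their performance.

Your double deletion would stake it on the *E. coli* lac promoter. In *P. aeruginosa*, Plac-lasR can give no detectable receptor activity, probably through poor expression, leaving you a flat curve with no midpoint to fit. This doesn't happen in every lab, so test your own combination.

Choose ΔlasI, which keeps chromosomal lasR. Run the double deletion beside it, both carrying the sensor, with solvent or 1 µM signal for about six hours. If only ΔlasI lights up, treat the chromosome as your source of LasR.

Don't assume that the tag is fast, either. GFP(ASV) can take about six hours to halve in this host, so fluorescence levels off slowly and resets more slowly still. Start uninduced, and pick your sampling time from low- and high-dose time courses lasting six hours or more.

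Sensitivity varies so widely between setups that 1 µM may fall short of saturation. Space pilot doses logarithmically from 1 nM to at least 10 µM, make sure the curve flattens, and then fill in around its midpoint.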